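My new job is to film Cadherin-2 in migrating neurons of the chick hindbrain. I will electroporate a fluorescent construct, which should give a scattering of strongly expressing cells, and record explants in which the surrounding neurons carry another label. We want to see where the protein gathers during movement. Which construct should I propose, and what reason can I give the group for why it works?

I'll propose deleting EC2–EC4 and swapping the tail for mCherry. Zebrafish granule cells migrate with plenty of that protein, whereas an ectodomain-deleted form retaining its tail keeps them out of chains. The reason is unsettled. Losing both adhesion and cytoskeletal attachment might explain it, but so might the constructs' different ectodomain deletions. Neither cut is known to suffice alone, so I'll make both. Tolerance may not carry over to chick, so I'll interpret clusters only after bright cells match non-expressing neighbors in departure, grouping and direction.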